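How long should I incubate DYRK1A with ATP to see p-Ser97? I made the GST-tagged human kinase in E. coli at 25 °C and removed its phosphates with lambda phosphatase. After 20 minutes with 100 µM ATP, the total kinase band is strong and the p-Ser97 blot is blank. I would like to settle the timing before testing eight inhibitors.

Waiting longer is unlikely to help, because this site reacts during folding and your protein has already matured. Remake it as Y319E or Y319D, inducing from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C. Purify it cold and skip the phosphatase.

You need both changes. Chilling keeps p-Ser97 low, but chilled wild type stays unresponsive, apparently because activation-loop tyrosine phosphorylation must come first. The acidic residue stands in for that step. Leave Tyr321 alone, since the same substitutions there cause aggregation. Then compare two hours at 37 °C with and without ATP.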